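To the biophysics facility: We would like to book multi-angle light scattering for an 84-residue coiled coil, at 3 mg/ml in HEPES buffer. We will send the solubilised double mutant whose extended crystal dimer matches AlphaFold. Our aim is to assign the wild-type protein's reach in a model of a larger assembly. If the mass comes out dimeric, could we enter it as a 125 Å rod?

Thank you for the details. You would be confirming a result with checks that can go wrong along with it, and those tend to reassure whether or not it is true. Geneticists meet this when pooled DNA exaggerates differences between populations: validation on further pools repeats the exaggeration.

In your case, AlphaFold and crystallisation can choose the same non-native packing, probably because little energy separates the options. Our instrument wouldn't object, since it weighs two straight helices and two hairpins alike. If the chains fold back into a four-helix dimer, your model would give them up to twice their real reach. A dimeric mass would establish only that the mutant is a dimer under those conditions, with its solution architecture untested.

Please send wild type too. We'll weigh both across a tenfold concentration range, since solubilising mutations can change assembly. Then we'll run size-exclusion-coupled small-angle X-ray scattering on wild type, where one species dominates, to obtain length and cross-sectional radius. Roughly 65 Å and 10–14 Å would call for a hairpin model. Enter the rod if we find about 125 Å and 8–9 Å, and it fits the whole curve.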